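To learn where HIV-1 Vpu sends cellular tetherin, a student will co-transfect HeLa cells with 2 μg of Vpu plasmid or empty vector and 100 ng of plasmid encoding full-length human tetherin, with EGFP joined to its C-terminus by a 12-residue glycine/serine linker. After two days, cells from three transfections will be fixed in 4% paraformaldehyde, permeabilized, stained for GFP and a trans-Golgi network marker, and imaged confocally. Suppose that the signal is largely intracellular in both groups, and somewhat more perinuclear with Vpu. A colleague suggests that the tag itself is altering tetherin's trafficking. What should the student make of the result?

Let's draw tetherin first. We have a short cytoplasmic N terminus, a transmembrane helix, an extracellular coiled coil and, at the far end, a GPI anchor. To make that anchor, a transamidase in the endoplasmic reticulum cuts off a hydrophobic C-terminal signal and attaches the lipid in its place. Our EGFP sits just beyond that signal.

That gives us two possibilities. If the signal is still processed, EGFP leaves with the discarded peptide, and GFP staining no longer follows mature tetherin. More likely, adding a whole protein stops the signal from working, leaving a fusion with no GPI anchor and an uncleaved hydrophobic segment. That abnormal protein is liable to be held in the endoplasmic reticulum or sorted differently. A flexible linker fixes neither problem, and both could affect essentially every molecule we make.

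Could the comparison survive because both groups carry the same tag? Vpu recognizes tetherin's transmembrane helix, so it may still bind the fusion, and the perinuclear shift may be real. Normal tetherin also has an intracellular pool, and Vpu can trap it near the trans-Golgi network. But that makes our picture plausible without validating it. Normal tetherin has a substantial surface pool, and a reporter that is already mostly inside without Vpu cannot reliably show how Vpu reroutes it. Even overlap with our Golgi marker would only locate the abnormal fusion or its fragment.

So the colleague is very probably right, and we shouldn't use these images to say where Vpu sends tetherin. We should stain the endogenous tetherin that HeLa cells already express, marking the Vpu-positive cells, or use a small internal ectodomain tag upstream of the anchor site. We would confirm surface expression without Vpu and its loss with Vpu, then repeat the colocalization. A GFP blot could show whether the present construct is cleaved, but an intact band would not rescue it.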